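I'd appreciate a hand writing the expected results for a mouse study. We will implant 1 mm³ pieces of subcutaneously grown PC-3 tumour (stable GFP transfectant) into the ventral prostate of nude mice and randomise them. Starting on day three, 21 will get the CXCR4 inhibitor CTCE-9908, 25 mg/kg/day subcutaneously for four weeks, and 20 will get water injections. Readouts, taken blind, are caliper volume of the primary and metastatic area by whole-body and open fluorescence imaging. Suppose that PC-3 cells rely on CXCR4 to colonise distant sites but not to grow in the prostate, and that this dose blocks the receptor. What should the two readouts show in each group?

Your supposition separates growth in the prostate from colonisation elsewhere, so the main question is whether the model preserves that distinction. One possibility is that making the GFP line altered CXCR4 expression. GFP has no particular reason to regulate the receptor, although selecting a clone can shift expression. To erase the effect, the line would have to lose its dependence on CXCR4 almost entirely, which is unlikely. Both groups also receive the same labelled tumour, so the label cannot itself create a difference between them.

Another concern is that cells could escape before treatment begins on day three. However, an implanted fragment needs several days to establish a blood supply and invade, and it sheds far fewer cells at surgery than an injected suspension might. Most dissemination should occur during dosing, and even early arrivals would have to grow out under receptor blockade.

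Finally, fluorescence from the primary or its direct extensions could dilute a difference in metastatic area, while overlying tissue hides deep deposits. Open imaging largely resolves this, provided you score only deposits separate from the primary.

I would therefore expect primary tumours to grow in both groups, with similar caliper volumes at four weeks in the 21 treated mice and 20 controls. Controls should show fluorescent metastases, chiefly in the lumbar and other abdominal lymph nodes, with variable spread further afield. Treated mice should have a smaller total metastatic area, most clearly on open imaging. Expect a reduction without complete elimination, since blockade may wane between daily doses and some regional spread may not need CXCR4. Your assumptions do not fix its size. You could write: "CTCE-9908 is expected to reduce metastatic area without appreciably changing primary tumour volume, consistent with a role for CXCR4 in metastatic colonisation."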